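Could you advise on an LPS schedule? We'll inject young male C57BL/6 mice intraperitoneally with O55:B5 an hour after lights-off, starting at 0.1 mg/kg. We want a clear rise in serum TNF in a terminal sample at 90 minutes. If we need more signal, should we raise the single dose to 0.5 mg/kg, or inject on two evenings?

Increasing a harmful stimulus becomes a dead end when the response you need only appears near the lethal range. That can happen with brain fluorescein leak in these mice, where one evening dose of 3 mg/kg may do little and 5 mg/kg can kill. For that purpose, 2 mg/kg on consecutive evenings can work, for unknown reasons, though results vary between laboratories and you would need to check it locally.

Your endpoint, however, is the early TNF surge. It is readily measured far below lethal doses, and your experiment ends near its peak, so signal and survival aren't in competition. Prior exposure also tends to blunt TNF release through endotoxin tolerance. Keep to one injection, raise it to 0.5 mg/kg if necessary, and collect at 90 minutes as planned.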